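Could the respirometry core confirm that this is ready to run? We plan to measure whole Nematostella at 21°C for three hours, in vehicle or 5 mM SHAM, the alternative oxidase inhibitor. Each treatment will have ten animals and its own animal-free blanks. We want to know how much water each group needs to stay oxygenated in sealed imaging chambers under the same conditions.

Background oxygen loss from the water would be most people's first concern, and your blanks take care of it. We also look closely whenever a total rate is compared with and without a blocker, since changes in neighbouring processes can be wrongly assigned to its target. SHAM can push an unstressed anemone's consumption to nearly three times normal, so subtraction can give the oxidase a negative share. Reports are mixed, and your run will itself show whether your animals respond that way.

That error, however, requires attributing the difference to an enzyme. You need only the total oxygen consumed, and any extra demand caused by SHAM properly belongs in it.

Please go ahead as written. Subtract the matching blanks, take the highest hourly consumption in each group, and multiply by three hours. Divide by the fall in oxygen concentration you can accept to get the minimum chamber volume.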